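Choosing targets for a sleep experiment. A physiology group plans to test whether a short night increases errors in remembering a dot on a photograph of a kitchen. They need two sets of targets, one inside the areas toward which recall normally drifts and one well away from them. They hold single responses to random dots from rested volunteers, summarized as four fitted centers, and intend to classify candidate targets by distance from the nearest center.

Choose the targets from a complete density map made by serial reproduction. A four-center summary can omit attractors and truncate long ones, so a supposedly distant target may lie on an attracting countertop edge. This mixes the two sets and blurs their comparison. Shifting the centers to prominent corners leaves the number just as arbitrary.

With rested volunteers, run roughly 500 uniformly started chains, in which each person's answer becomes a newcomer's stimulus. Reposition the photograph randomly before each answer. Continue for about 20 passes, or longer if the pattern is still changing, then apply a Gaussian kernel about 0.04 of image size wide.

Take one target set from high-density areas and the other from broad low-density areas. Density is graded, so keep its value as a predictor too. Discard candidates whose classification changes between halves of the chains or between kernel widths, and confirm attraction by checking that neighboring errors agree in direction above chance.

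Use the same exposure, ordinarily one second, for mapping and testing. Briefer viewing can change which regions appear.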